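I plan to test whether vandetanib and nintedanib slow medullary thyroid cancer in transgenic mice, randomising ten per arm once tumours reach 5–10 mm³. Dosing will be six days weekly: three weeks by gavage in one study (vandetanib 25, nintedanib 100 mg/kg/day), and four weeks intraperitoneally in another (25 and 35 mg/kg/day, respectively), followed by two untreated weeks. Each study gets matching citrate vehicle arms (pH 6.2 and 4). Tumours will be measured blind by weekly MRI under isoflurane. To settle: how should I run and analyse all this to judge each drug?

If I imagine this giving a wrong answer despite healthy vehicle arms, I look first at drug exposure. Injection could change how much reaches the tumour, and nintedanib's dose also changes nearly threefold. That could easily outweigh an extra week of treatment, so I couldn't attribute differences between studies to duration. However, each drug has concurrent, route-matched controls, so the comparisons I need remain valid.

Could the drug precipitate in the peritoneum? Nintedanib is poorly soluble at neutral pH, and vehicle wouldn't reveal that. Much of the dose would have to remain unabsorbed over four weeks to erase its effect, which seems less likely than delayed absorption. I'd simply look for deposits at necropsy.

I would run it as planned, tracking body weight and analysing the studies separately. I'd fit log tumour volume, including baseline, with mouse-specific intercepts and slopes, and test treatment by time for vandetanib against pH 6.2 vehicle and nintedanib against pH 4 vehicle. In the injection study, I'd let the slope change at week four to estimate regrowth separately. Slower growth during dosing would show that the drug works at that dose and route, even if growth resumes afterwards.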